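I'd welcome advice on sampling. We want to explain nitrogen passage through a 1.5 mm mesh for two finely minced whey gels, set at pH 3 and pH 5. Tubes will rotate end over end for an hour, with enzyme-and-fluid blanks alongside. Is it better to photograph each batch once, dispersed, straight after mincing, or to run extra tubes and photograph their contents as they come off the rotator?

Nitrogen from the pepsin might seem a problem, but your blanks will let you subtract it. Look instead at the interval between the picture and the sieving. A starting size describes a later separation only if the objects stay the same, and pieces that adhere can gather into larger ones along the way.

Of your gels, the pH 3 one is sticky. Under gentle rotation it is partly retained, probably as clumps, while pH 5 mince cut equally fine gets through in full. Starting photographs would understate what the mesh faces, and you might blame slow proteolysis for the gap.

Run the extra tubes, and take the first picture before anything disturbs the digesta. Slide the contents into a broad dish with no added water, stain or brushing. Count fragments that move together on tilting as a single particle. Next, disperse that sample and rephotograph it. If clumps are present, the intact area-weighted median diameter should exceed the dispersed one by more than replicate scatter. Try a few tubes first, as this comparison hasn't been validated.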